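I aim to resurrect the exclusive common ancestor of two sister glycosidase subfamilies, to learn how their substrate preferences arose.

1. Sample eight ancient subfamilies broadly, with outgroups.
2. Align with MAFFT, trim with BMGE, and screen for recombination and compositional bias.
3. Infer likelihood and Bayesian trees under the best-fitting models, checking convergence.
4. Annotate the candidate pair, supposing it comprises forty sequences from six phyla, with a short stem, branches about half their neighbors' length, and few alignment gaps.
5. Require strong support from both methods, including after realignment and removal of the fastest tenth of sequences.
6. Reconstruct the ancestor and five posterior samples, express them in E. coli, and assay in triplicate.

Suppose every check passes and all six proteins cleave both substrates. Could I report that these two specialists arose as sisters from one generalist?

Your claim has two parts, that the ancestor was a generalist and that it belonged exclusively to these two subfamilies. The assays address only the first, because all six proteins inherit the same assumed tree.

Several ways of getting that tree wrong seem unlikely. Few gaps and stability after realignment argue against alignment error, and you have screened for recombination and compositional bias. Activity across five posterior samples also makes it unlikely that a few ambiguous residues created the broad specificity.

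The branch lengths worry me more. Your pair has evolved at about half its neighbors' rate and is joined by a short stem. Over ancient distances, faster subfamilies independently acquire the same amino acids at constrained sites, and models that underestimate this pull them toward one another and the outgroups. The two slow subfamilies are then left together because they retain ancestral residues, even if they are not sisters. Likelihood and Bayesian methods can share this bias and both give strong support. Removing the fastest tenth of sequences leaves most of a rate difference that spans whole subfamilies, and an overall composition screen misses site-specific preferences.

If that happened, your reconstruction would approximate a deeper ancestor that also gave rise to other subfamilies. Such a protein could easily fold and cleave both substrates, so successful biochemistry would not expose the mistake.

I would hold back the sister claim, since I consider this a substantial risk, though not a demonstrated error. First, retest the grouping under a site-heterogeneous model such as CAT-GTR, with and without the outgroups and fastest whole subfamilies. Second, simulate alignments under that model on plausible trees where the pair are not sisters, preserving the unequal rates, and see how often your original pipeline joins them. If the grouping persists and rarely arises falsely, report your interpretation as well supported. Otherwise, report a reconstructed generalist whose position in the family remains unresolved.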